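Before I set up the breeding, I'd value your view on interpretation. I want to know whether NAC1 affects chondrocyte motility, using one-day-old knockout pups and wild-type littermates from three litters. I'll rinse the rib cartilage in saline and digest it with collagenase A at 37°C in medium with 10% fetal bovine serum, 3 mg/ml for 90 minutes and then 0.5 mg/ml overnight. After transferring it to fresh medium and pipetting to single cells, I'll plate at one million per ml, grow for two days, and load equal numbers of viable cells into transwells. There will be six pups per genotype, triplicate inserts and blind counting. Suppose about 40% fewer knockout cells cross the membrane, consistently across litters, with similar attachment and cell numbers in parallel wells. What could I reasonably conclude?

A transwell count depends on how many live cells go in, whether they attach, whether they multiply, and how well they move. You're loading equal viable numbers, and the parallel wells show similar attachment and cell numbers, so the first three are poor explanations for a 40% deficit. Littermates, blind counting and agreement across three litters also make background or scoring bias unlikely.

The step I'd pause over is the overnight collagenase, since digestion strips the matrix around the cells and can nick surface receptors they need for movement. Could you be measuring damage from isolation? That would require knockout cells to be hit harder or recover more slowly, because both genotypes get the same treatment. The long incubation uses dilute enzyme, serum restrains the contaminating proteases, and two days in culture allows substantial replacement of surface proteins. Lingering damage large enough to cut migration that much should also show up as poorer attachment or survival, and you see neither. I wouldn't change the protocol for it. Two days at high density is also short enough that the cells should largely retain their chondrocyte character.

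For the analysis, I'd average the triplicate inserts for each pup and compare six values per genotype, with litter as a blocking factor. The effect should be reported with its confidence interval. The assay measures crossing a membrane in culture, so that is the scope of the claim, with the mechanism and any role in the growing skeleton left as next questions.

You could reasonably conclude that NAC1 is needed for normal motility of primary neonatal rib chondrocytes, and that its loss reduces transwell migration by about 40% without a detectable change in attachment or cell number. The design supports that conclusion, so go ahead with the breeding.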